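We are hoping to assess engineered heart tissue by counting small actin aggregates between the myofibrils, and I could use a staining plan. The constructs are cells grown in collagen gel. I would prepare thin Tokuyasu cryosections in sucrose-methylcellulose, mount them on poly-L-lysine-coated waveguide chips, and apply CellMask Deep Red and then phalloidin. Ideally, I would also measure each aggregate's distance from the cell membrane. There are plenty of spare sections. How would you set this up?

Anything fluorescent on a waveguide's surface sits in the strongest excitation, so a deposit can look as convincing as a real aggregate. In unblocked tissue cryosections on these chips, CellMask followed by phalloidin can give dense bright spots in the actin channel, while phalloidin alone does not. Why is unknown. For collagen constructs this is a risk to test before you trust a count.

1. Remove the cryoprotectant. Start with three PBS washes, 10 minutes each, at 37 °C. Those conditions suit placenta and kidney, and your material may prefer another temperature.
2. Prepare an actin reference with no membrane dye. Incubate for 15 minutes in Phalloidin-Atto565 diluted 1:100 in PBS, then give two 5-minute PBS washes. Follow with 10 minutes in Sytox Green at 1:500 and the same washes.
3. In separate wells, treat neighboring sections with CellMask alone and with your intended pair.
4. Photograph all three conditions in all channels without changing settings. Use both low and high magnification, and include empty chip as well as the construct.
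5. Examine the single stains first. Spots there implicate that stain's own aggregation, sticking or bleed-through. Then look for spots that appear only with the pair.

If the pair is clean, use it and measure your distances. If its spots are confined to empty chip, mask them. If they fall on the construct, filtering them out could delete genuine aggregates. The first thing to try then is one stain per chip on adjacent sections, although you would lose the fine distance measurements.

Don't spend sections swapping Atto565 for Atto647N or Deep Red for Orange, since the spots occur with all of them. Blocking and reversing the staining order are unproven. Bleaching may improve the separate membrane-dye background, but cannot be relied on against spots.

Co-staining will do for recognizing whole muscle bundles. Until the pair passes this check, take your aggregate counts from sections without CellMask.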